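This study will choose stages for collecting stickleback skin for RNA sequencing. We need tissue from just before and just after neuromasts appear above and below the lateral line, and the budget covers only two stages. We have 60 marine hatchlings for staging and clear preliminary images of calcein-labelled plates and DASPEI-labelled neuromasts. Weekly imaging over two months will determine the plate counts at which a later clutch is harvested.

Harvest stages will be chosen only from first DASPEI exposures. Restaining reportedly makes labelling unreliable, and missed neuromasts could push both harvests too late.

Twelve fish will receive weekly calcein alone to track plates. Each week, six others will receive calcein, then DASPEI a day later, and be imaged and retired. We will order them by plate count and select counts bracketing the first off-midline neuromasts in the target segments.

Because evidence is thin and laboratories disagree, anyone running this plan should check restained spares against stage-matched, first-stained siblings across the full schedule.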